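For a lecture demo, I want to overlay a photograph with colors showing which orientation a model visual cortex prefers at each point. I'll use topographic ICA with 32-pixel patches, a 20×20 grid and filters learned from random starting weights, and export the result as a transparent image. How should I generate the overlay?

An overlay asserts that each color belongs to the spot beneath it, whereas your units get their slots from a learning rule. Slots assigned by statistical kinship need not follow physical position, so displaying them as locations can invent regions.

Stretch this grid over the photograph, and students will see whole areas apparently devoted to one orientation. Yet topographic ICA is retinotopic only in small pieces, and widely separated clusters may analyze the same pixels at right angles to each other.

Draw each unit where its receptive field actually lies. Fit a Gabor, reject it if the mean absolute error tops 12.5% of the filter's range, and otherwise put a dot at its center, with hue cycling over 180°. Don't blur the dots. Expect confetti, and before calling any clump a domain, test it against orientations reshuffled among those same centers.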